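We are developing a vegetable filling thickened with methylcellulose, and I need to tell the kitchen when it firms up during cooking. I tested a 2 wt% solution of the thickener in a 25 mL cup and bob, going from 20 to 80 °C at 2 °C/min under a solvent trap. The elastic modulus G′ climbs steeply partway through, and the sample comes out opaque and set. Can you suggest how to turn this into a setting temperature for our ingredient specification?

The customary choice is the start of the climb, trimmed a little for sample lag. However, that climb may reflect association before any gel exists, and trimming may enlarge the error. A bulky cell can already read low during rapid heating, conceivably because its probe is slower to warm than its contents.

Begin by comparing 0.2, 0.5, 1 and 2 °C/min, loading fresh, fully cold-hydrated solution every time. Note which way the climb moves, and use only rates slow enough that it has settled. Log a thermocouple in the liquid as well, because methylcellulose's own gelation kinetics can also shift the curve. If it never settles, try slower ramps and rely on temperature holds.

Treat a settled climb that is unaffected by frequency as a provisional pre-gel onset. For the specification, run frequency sweeps at held temperatures and seek the one where G″/G′ is constant across frequencies.

This advice draws on limited evidence from another polymer, with mixed outcomes in other labs. Verify both the error's direction and the order of gelling and clouding for your grade.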